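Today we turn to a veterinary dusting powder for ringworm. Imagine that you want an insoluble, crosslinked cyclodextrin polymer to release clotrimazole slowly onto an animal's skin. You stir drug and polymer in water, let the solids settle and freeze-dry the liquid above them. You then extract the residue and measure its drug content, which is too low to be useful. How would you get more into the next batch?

Ask how much drug the polymer actually meets. You have learned that water drives greasy molecules into cyclodextrin cavities, and it does. But nearly all your clotrimazole is lying on the bottom as crystals, beside polymer that you then throw out. Ethanol binds the guest less tightly into those cavities, yet delivers vastly more of it in solution, and a network has room between its crosslinks too.

So dissolve the drug completely in absolute ethanol at 10 mg/mL. Add 5 mg of polymer per millilitre and stir for two days in the dark at room temperature. Catch the solid on a filter and give it about three days to dry at 25 °C. You may end up with roughly ten times as much drug per gram of carrier.

Try a speck of polymer beforehand, since ethanol turns some networks into a sticky mass. Remember also that the explanation is unproven and the evidence is slim. For each new drug, load from water, 50% ethanol and absolute ethanol, recover the same fraction, and let the assay decide.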